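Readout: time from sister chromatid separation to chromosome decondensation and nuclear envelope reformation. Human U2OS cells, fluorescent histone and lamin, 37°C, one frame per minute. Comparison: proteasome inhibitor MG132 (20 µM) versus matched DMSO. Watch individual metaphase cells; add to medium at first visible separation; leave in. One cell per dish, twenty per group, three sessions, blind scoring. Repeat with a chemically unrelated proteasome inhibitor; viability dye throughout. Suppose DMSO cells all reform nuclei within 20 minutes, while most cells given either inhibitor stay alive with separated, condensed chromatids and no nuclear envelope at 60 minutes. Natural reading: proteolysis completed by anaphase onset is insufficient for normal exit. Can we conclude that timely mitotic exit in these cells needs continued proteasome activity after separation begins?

Your conclusion needs the inhibitors to act only after separation begins, the delay to come from proteasome inhibition, and the arrested cells to be alive and truly failing to exit.

The timing is secured by watching each cell and dosing at visible separation. With one cell per dish, none has been exposed during an earlier cell's treatment, so you cannot be mistaking a drug-induced metaphase arrest for an exit defect. The inhibitor will take some time to enter, and you may spot separation a frame late, but both delays allow extra proteolysis. They could hide a requirement or let some cells escape, but they could not create the block you describe.

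MG132 also inhibits other proteases, which would matter if it stood alone. The same phenotype with a chemically unrelated inhibitor makes a shared off-target cause unlikely. Solvent, the disturbance of addition and illumination are all present in the DMSO cells, which finish on time. Dying cells can have condensed chromatin, but dye exclusion together with recognisable separated chromatids argues strongly against that explanation. Histone and lamin report two distinct exit events, and a gap between under 20 and over 60 minutes is far beyond your timing error.

Could inhibition act indirectly, for example by depleting free ubiquitin? That would still be a consequence of losing proteasome activity after separation, so it would affect the mechanism without undoing your claim. Nor does separation itself imply that all the necessary destruction is finished. Enough securin and cyclin B can be removed to release separase while degradation of residual cyclin B and other substrates continues through anaphase.

So yes, that result would support the conclusion that timely mitotic exit in these U2OS cells needs continued proteasome activity after separation begins. It would not identify the substrate or show that the arrest is permanent, but you are claiming neither. Go ahead as planned.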